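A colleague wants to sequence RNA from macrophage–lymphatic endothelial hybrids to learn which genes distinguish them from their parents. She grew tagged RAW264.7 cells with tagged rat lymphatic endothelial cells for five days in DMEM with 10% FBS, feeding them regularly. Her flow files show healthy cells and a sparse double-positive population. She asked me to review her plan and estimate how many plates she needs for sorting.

Scaling up is the usual answer, but serum keeps fusion so rare that doublets and engulfing macrophages could dominate her libraries. She should change the medium first. After overnight attachment in 5% FBS, she should wash three times with calcium- and magnesium-free DPBS and culture for five days in serum-free, low-glucose DMEM containing 1% BSA and no growth factors. The double-positive fraction should rise roughly tenfold or more. She can calculate plate numbers from a pilot's live yield, after confirming true hybrids microscopically. Her parental controls need identical starvation, which itself alters expression.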